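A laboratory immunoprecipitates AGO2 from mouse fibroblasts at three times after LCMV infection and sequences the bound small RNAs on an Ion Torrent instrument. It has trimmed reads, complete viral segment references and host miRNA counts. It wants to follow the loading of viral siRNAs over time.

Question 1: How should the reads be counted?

Align with soft clipping, and keep a separate tally of reads that begin at a segment terminus with a non-templated 5′ G. Include up to three clipped bases in read length, and count multimappers once. Inspect both ends of both segments, remembering that reverse-strand records show a trailing C and that some references already contain the base. For each time, divide the remaining 21–23-nt viral reads by host miRNA reads and multiply by 1,000,000.

Question 2: Why are AGO2 binding and the right length insufficient?

The G-bearing RNAs appear largely independent of Dicer, yet they persist in purified RISC, so a pull-down cannot be trusted to exclude them. Their main form is 20 nt long, but longer forms enter the siRNA window. A rising count could therefore reflect accumulating viral mRNA ends.

Question 3: Could the laboratory simply ignore the termini?

No, because likely Dicer products cluster there as well. Even the narrower G filter may discard a few, and its benefit is unquantified. Plot the time course with and without it, and seek a 22-nt peak on both strands before claiming siRNAs.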